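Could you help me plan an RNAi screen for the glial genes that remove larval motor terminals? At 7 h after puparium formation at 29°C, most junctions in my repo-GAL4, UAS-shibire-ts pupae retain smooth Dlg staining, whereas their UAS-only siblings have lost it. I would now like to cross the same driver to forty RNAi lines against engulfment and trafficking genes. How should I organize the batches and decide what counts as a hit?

A rushed screen could call all forty genes hits. With no effector at all, repo-GAL4 can leave roughly 50-70% of junctions undismantled under your conditions. Your UAS-only siblings cannot reveal this, and it could explain most of your starting phenotype.

Before ordering lines, cross driver to shibire, driver to background strain, and shibire to background strain. Test Gliotactin-GAL4 alone too. Rear everything at 18°C, shift white prepupae together, and score muscle 4 in A3 at 7 h, keeping Dlg and HRP scores separate. Evidence for the high baseline comes from one laboratory, so use your own measurement.

Subtract the higher control proportion from the experimental proportion, and bootstrap by animal for an interval. If the driver baseline is high, backcross or switch drivers, because extra dissections cannot create room for an effect.

Screen once the shibire effect holds with a low-baseline driver. Include driver-only and RNAi-only animals in each batch, and require hits to exceed both. Confirm them with an independent driver, and exclude general developmental delay.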